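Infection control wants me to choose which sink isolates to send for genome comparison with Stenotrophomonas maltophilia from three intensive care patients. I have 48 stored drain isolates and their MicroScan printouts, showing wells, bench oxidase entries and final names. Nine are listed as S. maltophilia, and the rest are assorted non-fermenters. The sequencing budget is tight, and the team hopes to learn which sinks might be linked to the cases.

If I send only those nine, I could exclude the sink we are looking for. S. maltophilia tests positive with some oxidase products, and MicroScan may then call it something else. I therefore need to examine the other non-fermenters entered as positive.

First I need a trustworthy second test. I will compare our product with another maker's on about a dozen confirmed S. maltophilia, along with Pseudomonas aeruginosa and Escherichia coli. Those two controls alone would miss a borderline reaction. Both tests get the same overnight blood agar growth and their own prescribed timing. My rule, fixed now, is to trust whichever reads S. maltophilia negative while catching the positive control.

Then I will retest the positive drain isolates, write down both results and lots, and recompute any changed biotype from the printed wells. Anything becoming S. maltophilia at 85% or above joins the shipment. I cannot simply flip every entry, because real positives occur even in this species, so agreement between products stands.

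This precaution has not been formally validated. My tally of disagreements will show whether it matters here.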